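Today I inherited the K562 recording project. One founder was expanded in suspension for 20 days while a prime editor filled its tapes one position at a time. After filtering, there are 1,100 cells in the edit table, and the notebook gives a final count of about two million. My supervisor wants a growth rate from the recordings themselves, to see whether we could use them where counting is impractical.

A rushed answer could make these cells seem to grow over twice as fast as they did. The trap is fixing a UPGMA topology and letting an editing model redo the dates. My unproven reading is that bad groupings strip ancestors of shared edits, squeezing divisions toward the start.

So I need joint inference of topology and times: SciPhy, a 20-day origin, separate tape rates and unequal insertion probabilities. I'll request a fortnight or so of computing. My fallback is order-aware UPGMA with each branch multiplied by 20/root height, followed by a birth-death-sampling fit on those times. I'd inspect tape saturation first and flag that the interval treats the tree as certain.

It's tempting to enter 1,100/2,000,000 as the sampling fraction, but that can bias growth as well. I'll estimate it and keep the fixed version for comparison.

Then I'll report r, birth minus death, with its interval. Does exp(20r) approach two million? Is ln(2)/r around a day? With so little validation behind these approaches, I need both answers before trusting mine.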